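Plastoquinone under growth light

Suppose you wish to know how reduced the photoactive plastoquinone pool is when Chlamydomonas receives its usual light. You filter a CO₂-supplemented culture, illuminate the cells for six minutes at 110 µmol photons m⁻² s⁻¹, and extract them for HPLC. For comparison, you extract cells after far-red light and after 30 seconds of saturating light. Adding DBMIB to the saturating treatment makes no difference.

It is tempting to call the saturating sample fully reduced. However, 30 seconds reaches only the rapidly accessible plastoquinone, and DBMIB confirms no more than that. Expect roughly half of the total to be reduced in this reference, while several minutes of moderate light can reduce about two-thirds. Plastoquinol probably exchanges with stored plastoquinone, although this has not been observed directly.

Begin, therefore, with a quantity that needs no light reference. Split the extract, treat one aliquot with 5 mM NaBH₄, and divide the untreated plastoquinol signal by the treated signal. Report this reduced fraction, F, alongside the far-red value F_ox, the saturating value F_red, and the spectrum, intensity and duration of illumination.

Only then calculate 100 × (F − F_ox)/(F_red − F_ox), including the uncertainty of both references. This index can legitimately reach 150% or more, so leave it uncapped. Even below 100%, it may not equal the thylakoid redox percentage. If your strain overshoots, follow F and total plastoquinone per cell over time to distinguish gradual recruitment from synthesis.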